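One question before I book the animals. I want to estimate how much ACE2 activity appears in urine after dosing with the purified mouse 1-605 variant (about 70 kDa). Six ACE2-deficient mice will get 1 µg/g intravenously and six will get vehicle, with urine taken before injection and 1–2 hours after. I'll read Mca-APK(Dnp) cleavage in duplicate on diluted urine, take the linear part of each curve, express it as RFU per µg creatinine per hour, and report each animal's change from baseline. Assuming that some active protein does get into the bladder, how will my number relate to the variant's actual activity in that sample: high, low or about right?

The assay measures the rate at which cleavage separates fluorescent Mca from its Dnp quencher. The reported change will track the variant's activity provided that other sources of signal subtract out and the urine does not appreciably suppress the reaction or its fluorescence.

Urine contains fluorescent compounds and other peptidases, and Mca-APK(Dnp) is not absolutely specific for ACE2. Steady fluorescence, however, changes the intercept and leaves the slope alone. Cleavage by other enzymes is present in each animal's baseline, and the mice have no endogenous ACE2 to contribute. Any change caused by the injection fluid, restraint or repeated collection should also appear in the vehicle group. A substantial overestimate would require the variant itself to bring another peptidase into urine, at an activity comparable to its own, within two hours. That is unlikely at this dose, and a few wells containing the ACE2 inhibitor MLN-4760 could confirm it.

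In the other direction, urine can absorb the near-ultraviolet light that excites Mca, and its pH and solutes can affect the enzyme. Dilution into ordinary ACE2 buffer reduces these effects while setting the pH and chloride concentration, so any remaining suppression should be modest. Spiking purified variant into baseline urine at the working dilution would measure it.

Collection and dilution could also lose enzyme to tube walls, or inactivate it if a chelator removed its catalytic zinc. No chelator is part of this plan, and mouse urine is rich in proteins that compete for plastic surfaces, so a large loss is unlikely. Protein reabsorbed or degraded in the tubules never reaches the sample and therefore does not bias this measurement.

The number should be about right as a relative measure of active variant in that urine sample, normalised to creatinine. Dosed mice should show a rise from baseline, while vehicle mice should show little or no change.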